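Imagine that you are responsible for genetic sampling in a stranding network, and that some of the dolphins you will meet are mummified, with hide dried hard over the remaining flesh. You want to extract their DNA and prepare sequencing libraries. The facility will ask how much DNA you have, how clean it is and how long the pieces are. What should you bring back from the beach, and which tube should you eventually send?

Most of you would take skin, and you would get more and purer DNA that way. Frozen muscle, however, gives less fragmented DNA. It may be sheltered from sun and weather, but skin also needs extra disruption and overnight digestion, against an hour and a half for muscle, and that treatment could break DNA. The advantage is known for mummified common dolphins in western Portugal with one column kit, and results differ between labs, so a check belongs in your procedure.

Begin below and behind the dorsal fin. Cut more muscle than you think you need, deep layers included, bag it, and freeze it at −20 °C. With no freezer, use 96% ethanol and expect shorter fragments. Put some backup skin in 96% ethanol too, since mummified skin keeps its DNA better that way than frozen.

Next comes the check. Take a few carcasses and split each tissue between freezer and ethanol. Extract all four combinations with matched digestion times, then run a gel and a long cetacean-specific PCR. Why both? The long DNA on your gel could be microbial, and the PCR tells you whether long dolphin DNA is there.

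Now for the habit that matters most. Measure fragment length in every extract, by agarose gel or automated electrophoresis, because concentration does not predict it. Muscle will give anything from almost nothing to around 100 ng/µL. Under about 20 ng/µL, absorbance ratios are unreliable, so never discard a tube on those alone. Try more tissue when you lack quantity, and try deeper muscle when you lack length.

Finally, aim realistically. Muscle qualifies more often for PCR-free and degraded-input libraries, but do not count on standard whole-genome or long-read quality. Unless another combination wins your PCR comparison, send the frozen-muscle extract with the best measured integrity.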